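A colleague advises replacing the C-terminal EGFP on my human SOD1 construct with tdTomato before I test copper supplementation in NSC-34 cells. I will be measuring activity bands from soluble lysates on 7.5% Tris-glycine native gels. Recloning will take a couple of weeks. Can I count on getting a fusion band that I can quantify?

Yes. In this system, SOD1-tdTomato produces activity bands that can be distinguished from mouse SOD1 and quantified. With EGFP, the fusion and host enzyme crowd together, so a copper response in mouse SOD1 could be attributed to your construct.

That assurance comes from hands-on use. It does not extend to a measured gain in accuracy, or to unchanged activity and dimerization.

Go ahead and reclone. Run untransfected controls alongside, capture fluorescence, then develop the activity stain on that gel. Omit the host band and normalize each fusion's clearing to its own fluorescence.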